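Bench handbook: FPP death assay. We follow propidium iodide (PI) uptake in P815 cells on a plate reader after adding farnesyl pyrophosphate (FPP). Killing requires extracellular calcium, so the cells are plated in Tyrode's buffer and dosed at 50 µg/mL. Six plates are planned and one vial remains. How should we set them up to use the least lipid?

Tyrode's already contains calcium, which can precipitate FPP on arrival. Add calcium last.

1. Wash cells calcium-free and resuspend in 0.9% NaCl with PI, since a calcium-free stock alone cannot prevent precipitation.
2. Add FPP for 10 minutes, so it reaches cells first.
3. Add CaCl₂ to 2 mM to start death, and read for an hour.
4. Titrate around 9–12 µg/mL, because you should need roughly three- to sixfold less lipid.

Precipitation is a likely but unproven explanation for the saving, so compare both orders in saline.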